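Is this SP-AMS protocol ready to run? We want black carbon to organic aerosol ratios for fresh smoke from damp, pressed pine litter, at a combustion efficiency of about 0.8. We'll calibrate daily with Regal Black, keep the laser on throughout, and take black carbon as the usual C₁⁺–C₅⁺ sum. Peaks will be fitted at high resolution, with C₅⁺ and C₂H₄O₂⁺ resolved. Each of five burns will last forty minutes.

Best answer: Most people will warn you about the sugar fragment overlapping at m/z 60, but your fitting already separates it.

What I'd question is trusting a powerful treatment to touch only its target when so much other reactive material is present. Bystanders can get converted into convincing imitations. Crystallographers risk this when they use a kinase to phosphorylate a peptide: it probably modifies the attached linker as well, which can then bind in the peptide's place and be mistaken for it.

Your bystanders are the organics that make up nearly all smoldering smoke particles. The laser probably chars some, producing real carbon ions that no peak fitting can reject. You would overstate black carbon and attribute the surplus to the fire.

So change the sum to C₁⁺–C₄⁺ before you start. Dropping one ion sounds trivial, but clusters from C₅⁺ upward can carry around 90% of the cluster signal in such smoke, and C₅⁺ is the biggest of them. Redo the Regal Black calibration with four ions, and keep using laser-on organics. Still fit through C₂₅⁺, since a C₅⁺–C₂₅⁺ share approaching 0.9 flags the artifact. The cutoff hasn't been widely tested, so add quartz filters to some burns and compare your ratio with the thermal-optical one.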